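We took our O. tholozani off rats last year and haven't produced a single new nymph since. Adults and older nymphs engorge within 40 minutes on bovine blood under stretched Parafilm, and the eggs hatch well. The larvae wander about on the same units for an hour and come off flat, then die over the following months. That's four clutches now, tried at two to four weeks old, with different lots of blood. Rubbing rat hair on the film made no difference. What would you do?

I'd immerse the larvae in blood overnight. O. tholozani larvae need a meal to moult and seem too small to feed through Parafilm, but they can survive and engorge lying directly in blood.

At 14 to 32 days old, put five per 1.5 ml tube in 100 µl of heparinized bovine blood, Borrelia-free and at most a week old. Leave overnight in a 35°C water bath, wash three times in PBS and dry on tissue. House them singly in ventilated tubes, dark at 25°C and 80% humidity, and retry flat ones a week later. The best duration isn't settled, so start with a few tubes and record hours, engorgement, deaths and moults. I wouldn't spend more clutches on age or blood lots, and any lively survivors are worth a first try this week. Feed the resulting first nymphs on Parafilm pricked with a 23-gauge needle so they can reach the blood.

If immersion fails, compare young mouse or day-old chick skin (frozen reptile food), Parafilm stretched almost to tearing, and your usual film, with about 30 larvae each. Clip or pluck the skin, scrape off the fat, rinse in saline, mount it with the outside facing the ticks and check for leaks. Confine each group in a mesh-capped ring about a centimetre wide and a few millimetres deep, at 35 to 37°C in the dark for one to two hours.

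Look briefly under the dissecting microscope. Repeated probing without swelling points to thickness. No probing points to missing cues, so try breathing gently over them for CO2. If they attach but soon let go, add 1 mM ATP or reduced glutathione to the blood as a feeding stimulant.

If skin also fails twice, put just the larvae back on rats or mice under the appropriate approval, or ask a collaborator to feed them. That is one short animal feed per generation. I'd start the paperwork now, because long-lived adults can make a colony look healthy well after it has stopped replacing itself.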